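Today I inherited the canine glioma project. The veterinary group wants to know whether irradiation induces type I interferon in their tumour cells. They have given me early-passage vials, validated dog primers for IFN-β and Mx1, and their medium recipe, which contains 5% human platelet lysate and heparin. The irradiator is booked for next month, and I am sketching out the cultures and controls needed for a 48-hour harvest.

Ordinarily I would keep the medium and divide by sham-irradiated wells, but those wells might already be signalling. Platelet lysate can activate IRF3 and interferon genes in human glioblastoma, and halving it to 2.5% leaves signalling on. For dog cells I must check. I will adapt some to 10% fetal bovine serum (FBS) over two or three passages, then compare untreated lysate, FBS and FBS-plus-heparin cultures for phospho-STAT1, IFN-β and Mx1, all relative to FBS. I will irradiate in FBS once its baseline stays low and interferon produces a clear response.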